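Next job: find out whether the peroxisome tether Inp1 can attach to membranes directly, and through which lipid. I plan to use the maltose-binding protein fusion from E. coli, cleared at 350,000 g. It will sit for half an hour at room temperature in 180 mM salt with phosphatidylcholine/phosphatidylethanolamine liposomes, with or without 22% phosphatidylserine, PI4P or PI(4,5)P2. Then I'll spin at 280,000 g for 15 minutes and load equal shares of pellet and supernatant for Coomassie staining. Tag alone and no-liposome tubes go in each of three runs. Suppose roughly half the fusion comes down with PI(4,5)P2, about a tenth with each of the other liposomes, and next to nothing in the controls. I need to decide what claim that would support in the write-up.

What we measure is protein reaching the pellet, whether on liposomes or as aggregate. The harder preclearing spin and the empty no-liposome pellet make ordinary aggregation unlikely to explain half the fusion coming down. The tag stays soluble, so we can assign the interaction to Inp1.

Next, suppose Inp1 has no lipid preference and simply sticks to negative surfaces. Phosphatidylserine carries one negative charge, PI4P roughly two to three, and PI(4,5)P2 roughly four, so at 22% each our liposomes are not matched for charge. We would then expect binding to climb from neutral liposomes through phosphatidylserine to PI4P and PI(4,5)P2. Instead we have a tenth, a tenth, a tenth and a half. A membrane with 22% PI4P is already very strongly charged, yet it does no better than a neutral one, and 180 mM salt screens weak attractions. Electrostatic binding can rise steeply, but it would have to contribute nothing detectable over most of that charge range and then raise the bound-to-free ratio about ninefold at the last step. We can't strictly exclude that, but bulk charge alone is the less likely reading. A basic patch that favours the doubly phosphorylated headgroup is quite plausible, and that would still be a lipid preference.

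We should also keep the claim within what we tested. The plasma membrane holds roughly 1–2% PI(4,5)P2, and our panel has no other bisphosphate, so we have not established isomer selectivity, a defined binding pocket or recruitment in cells. Those claims would need further work, starting with lower mole fractions and a comparator such as PI(3,5)P2.

We can write that recombinant Inp1 binds liposomes directly in vitro, with a preference for PI(4,5)P2 over PI4P and phosphatidylserine at equal mole fraction. We should state the 22% content and describe the remaining tenth as weak baseline association.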